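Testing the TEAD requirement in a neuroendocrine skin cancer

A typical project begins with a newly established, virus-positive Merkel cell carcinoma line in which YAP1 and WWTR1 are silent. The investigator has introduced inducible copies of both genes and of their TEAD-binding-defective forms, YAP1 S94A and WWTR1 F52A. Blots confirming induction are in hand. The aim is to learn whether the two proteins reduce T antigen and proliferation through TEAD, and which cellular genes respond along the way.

TEAD-binding-defective proteins can raise T antigen expression in cells where their wild-type counterparts roughly halve it. Using a mutant as the baseline therefore exaggerates repression. The cause is unknown, although the mutants retain domains that might engage other partners. Evidence comes from few lines, so the rise must be measured in each new one.

1. Prepare a fifth line with inducible GFP in the same vector, and keep uninduced cultures of all five. Set replication from pilot variance, since qPCR can miss a twofold decrease.

2. Extract RNA near day 3, while viability holds. Assay protein, viability and EdU incorporation near day 6, dispersing clumps enzymatically. Expect WWTR1 to suppress growth less than YAP1.

3. Verify that CCN1 rises only with the wild-type proteins. Neither flat CCN1 nor normal growth proves a mutant inactive.

4. Estimate each effect separately, which is the decisive step. With L = log2(induced/uninduced), calculate W = L(wild-type) − L(GFP) and M = L(mutant) − L(GFP), and apply two-sided tests. A direct comparison yields W − M, so a hypothetical 25 percent rise with the mutant would turn twofold repression into 2.5-fold.

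5. Examine the signs, checking that RNA and protein agree. Negative W with zero or positive M supports TEAD-dependent repression, and positive M is a finding in itself. Similar shifts point to TEAD independence or overexpression stress.

6. In RNA-Seq, contrast every construct with GFP, using thresholds such as twofold change and adjusted P ≤ 0.05. Exclude wild-type hits only when the mutant shifts them in the same direction, or real targets may be lost.

7. Restore large T from a constitutive promoter, alongside an RB1-binding-defective version, and confirm maintained levels by blot. With YAP1, expect partial growth rescue that requires RB1 binding, with persistent clumping.

These steps do not establish direct repression, and the viral control region has no consensus TEAD motif.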